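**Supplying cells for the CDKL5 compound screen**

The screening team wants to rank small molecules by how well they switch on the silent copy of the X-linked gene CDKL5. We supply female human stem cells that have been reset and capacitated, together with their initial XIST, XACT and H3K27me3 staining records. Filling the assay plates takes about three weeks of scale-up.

1. Bank a reserve, then scale up in E8. Wnt-inhibiting XAF medium (XAV939, Activin A and FGF2) loses XIST faster, and spontaneous reactivation could mimic hits.
2. Restain before plating, treating joint loss of XIST clouds and H3K27me3 domains as erosion. Biallelic XACT is insufficient, because it can survive fresh inactivation.
3. Compare with the initial records, and return to the reserve if erosion is mounting. E8 only slows it, and few data show how different lines respond.
4. Confirm monoallelic CDKL5 in untreated wells by nascent RNA-FISH, since the ranking assumes a silent copy.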